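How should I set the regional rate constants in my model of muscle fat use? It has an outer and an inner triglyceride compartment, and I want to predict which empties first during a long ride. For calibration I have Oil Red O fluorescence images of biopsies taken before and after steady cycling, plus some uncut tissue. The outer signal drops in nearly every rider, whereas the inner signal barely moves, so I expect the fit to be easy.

Most people would fit k = ln(before / after) / duration to each compartment and obtain an inner rate near zero. That could build a staining artefact into every prediction. Oil Red O overweights the fibre margin and may show no central loss where BODIPY 493/503 shows comparable losses in both regions. Agreement among riders is no protection, because they all share the dye.

Recalibrate from your uncut tissue. Put each rider's paired, fixed cryosections on one slide, label laminin and fibre type, and give them 20 minutes of BODIPY in the dark. Image within roughly a day. With common thresholds, compute 100 × stained area / compartment area, trying both 2 µm and 5 µm outer bands. Test the region-by-time interaction before allowing separate rates, and replace the starting pool sizes too, since those may also be skewed.

The support for BODIPY is modest, and electron microscopy would give an independent check. If you cannot remeasure, run the model with equal rates as well, and leave the order of emptying unresolved.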